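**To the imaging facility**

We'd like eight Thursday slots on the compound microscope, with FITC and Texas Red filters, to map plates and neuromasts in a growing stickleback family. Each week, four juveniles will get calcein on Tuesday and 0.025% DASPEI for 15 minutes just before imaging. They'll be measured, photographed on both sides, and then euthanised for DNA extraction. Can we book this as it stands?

**Reply**

With any weekly staining series, I ask whether one session could affect the next, because failing detection can masquerade as development. Sticklebacks given DASPEI repeatedly are reported to label unreliably, so later neuromast counts could come out low. Why is unknown, and other groups' results are mixed. If you ever move to restaining individuals, check the whole schedule against stage-matched siblings receiving their first dose.

The problem needs a fish that has had DASPEI before. Yours go to DNA extraction after imaging, so week eight is as much a first exposure as week one. Calcein followed two days later by a single DASPEI bath is a workable pairing with those filters.

Go ahead and book. Rinse before imaging, and order the fish by plate count.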